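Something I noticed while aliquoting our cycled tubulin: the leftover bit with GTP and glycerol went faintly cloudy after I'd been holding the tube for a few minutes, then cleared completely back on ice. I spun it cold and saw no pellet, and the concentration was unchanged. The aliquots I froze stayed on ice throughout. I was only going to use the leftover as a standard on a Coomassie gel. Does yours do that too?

That's just what healthy tubulin does. With GTP and glycerol present, the warmth of your hand is enough to assemble microtubules, which scatter light, and they fall apart again on ice. Denatured aggregates would have stayed cloudy or pelleted in the cold, so complete clearing with no pellet and no loss of concentration is a good sign for the prep.

The leftover is fine as a Coomassie standard, and the frozen aliquots never warmed up, so go ahead with both. Just pipette the standard while it's cold and clear so that you sample it evenly.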